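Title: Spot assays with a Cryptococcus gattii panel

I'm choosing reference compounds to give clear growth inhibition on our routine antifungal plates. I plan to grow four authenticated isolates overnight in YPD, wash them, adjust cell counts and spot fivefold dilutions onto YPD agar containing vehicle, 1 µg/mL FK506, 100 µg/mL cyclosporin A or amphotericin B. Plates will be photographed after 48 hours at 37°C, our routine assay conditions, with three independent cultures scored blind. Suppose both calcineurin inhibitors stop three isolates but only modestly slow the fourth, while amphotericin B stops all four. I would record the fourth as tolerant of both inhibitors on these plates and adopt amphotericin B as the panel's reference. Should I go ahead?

Temperature is the first thing I would examine, because Cryptococcus depends on calcineurin mainly under stress, including growth at 37°C. FK506 and cyclosporin A can do little at lower temperatures, and isolates may differ in how warm it must be before calcineurin becomes essential. The fourth isolate might therefore stop growing in a slightly hotter incubator. That would undermine a claim that it does not need calcineurin, but you are only describing its behaviour under your routine conditions, which are the ones your reference must work in.

Could the compounds simply have failed? Cyclosporin A is poorly soluble at high concentrations, and rich agar may reduce drug availability. Yet both inhibitors stopping three other isolates shows that the plates deliver active drug. They also act through different binding proteins, FKBP12 and cyclophilin A, so a similar response to both is hard to blame on one bad stock. Efflux or reduced uptake in the fourth isolate remains possible, but either would still amount to tolerance on these plates.

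I also wonder about a heavy inoculum or a few resistant mutants giving misleading growth. Adjusted counts and fivefold dilutions should distinguish generally slowed growth from survival only in the densest spot or as scattered colonies. Three independent cultures make a chance mutant unlikely, and the vehicle plates show whether each isolate grows adequately at 37°C. Capsule differences could alter how spots look, but would hardly turn arrest into growth across the series.

Amphotericin B can lose activity with light and storage, but that would produce unwanted growth, whereas your result is inhibition of all four beside growing vehicle controls. It binds ergosterol, so its usefulness does not rest on the isolates sharing the same dependence on calcineurin.

I would go ahead as planned. I am fairly confident there is little risk in recording the fourth isolate as tolerant of both inhibitors on these plates and adopting amphotericin B, at the tested concentration, as the panel's reference.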